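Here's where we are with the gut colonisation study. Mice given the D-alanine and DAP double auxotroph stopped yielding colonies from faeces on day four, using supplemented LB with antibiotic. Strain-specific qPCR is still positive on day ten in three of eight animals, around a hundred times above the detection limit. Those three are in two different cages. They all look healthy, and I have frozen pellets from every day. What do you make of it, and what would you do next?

I wouldn't call this escape yet, but I wouldn't claim clearance either. My first guess is residual DNA or dead cells, recycled through bedding and coprophagy. However, unreplenished DNA should wash out within a few days, so a steady signal would point towards live cells your plates miss, perhaps fed by the microbiota or lacking the resistance marker. Assay contamination or cross-reaction is the other main possibility.

I'd work through it in this order:

1. Run qPCR on the frozen series from all eight mice, normalised per gram, with extraction blanks and any pre-dose pellets. A steady decline suggests washout, a plateau or rise suggests replication or re-exposure, and isolated spikes suggest contamination or coprophagy.
2. Re-extract the positives and test a second strain-specific chromosomal target. Sequence the original amplicon too. If that target is on a plasmid and persists alone, consider transfer to a resident organism.
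3. Move the three mice to clean individual cages, if your protocol allows, change bedding daily and sample for another week. Rapid loss of signal supports recycling.
4. Culture fresh pellets, since freezing can kill fragile cells. Put both supplements in the homogenising buffer as well as the agar, and plate a whole pellet with and without antibiotic. Also enrich in supplemented broth for 24 to 48 hours, where rising qPCR signal indicates live cells. Spike a negative pellet with about 100 cells to check recovery.
5. Confirm any isolates by PCR, then test them with both supplements, each alone and neither. If they still look dependent on LB, repeat on osmoprotective agar (brain-heart infusion agar with 10% sucrose and 5 mM magnesium sulfate), since LB can miss escapees with weak walls. Continued dependence suggests feeding in the gut, while loss of either requirement warrants sequencing.
6. If the signal persists, culture and run qPCR on caecal contents and washed ileal and colonic tissue at the endpoint, because faeces can miss a mucosal reservoir.

For now, report no recoverable colonies from day four, with your detection limit, and DNA detectable in three of eight mice on day ten. In the next cohort, a group given killed cells would show how long DNA alone lasts.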